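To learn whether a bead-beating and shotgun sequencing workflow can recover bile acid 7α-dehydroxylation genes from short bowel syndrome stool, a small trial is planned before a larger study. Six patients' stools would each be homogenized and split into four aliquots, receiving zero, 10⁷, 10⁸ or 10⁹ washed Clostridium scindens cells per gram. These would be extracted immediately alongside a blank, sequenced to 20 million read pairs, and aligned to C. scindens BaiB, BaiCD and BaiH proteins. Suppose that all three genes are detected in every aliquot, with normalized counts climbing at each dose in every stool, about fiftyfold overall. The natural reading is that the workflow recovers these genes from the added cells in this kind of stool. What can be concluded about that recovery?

The feature that first needs explaining is the detection of all three genes in aliquots that received no cells. Those reads could come from native bai genes, from contamination, or from related sequences, since BaiB belongs to a large family of CoA ligases and BaiCD and BaiH to a widespread family of flavoproteins. The blank addresses reagent contamination but cannot separate true genes from relatives. However, each series comes from one homogenate, so this background is shared by its four aliquots and cannot explain counts that climb with dose.

The added genes could be lost in unbroken cells, degraded in the stool, or missed during library preparation and alignment. Each of these would reduce the signal, and none would produce an ordered rise in all six stools. Free DNA from the culture could produce such a rise without any lysis by the workflow, but washing removes most of it, and immediate extraction leaves little time for growth or decay. Read misassignment between libraries ordinarily moves only a small fraction of reads and would blur the doses together.

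The next concern is that a hundredfold range of added cells gives only about a fiftyfold rise. Exact proportionality is not expected, though. A background equivalent to 10⁷ cells per gram would by itself turn a hundredfold span into roughly fiftyfold. Normalized counts also flatten as the spike becomes a substantial share of total DNA, which is plausible at 10⁹ cells per gram in short bowel stool. The shortfall therefore need not indicate failing recovery.

A constant fractional loss would leave the same pattern, so the trial does not measure absolute efficiency, nor does it identify the unspiked signal as native bai genes. The proposed reading claims neither.

That reading is sound, and the trial should proceed as planned. The stated result would show that the workflow recovers all three genes from added C. scindens in these short bowel stools, with a dose-dependent response across the tested range.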